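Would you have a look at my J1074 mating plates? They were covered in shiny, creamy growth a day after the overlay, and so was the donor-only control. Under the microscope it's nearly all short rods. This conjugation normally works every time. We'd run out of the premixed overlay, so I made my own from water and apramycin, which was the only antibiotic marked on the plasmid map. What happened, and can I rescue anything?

That's almost certainly your E. coli donor, because the homemade overlay lacked nalidixic acid. The donor carries the plasmid, so it resists apramycin. The premix would have included nalidixic acid or an equivalent to kill it, which isn't on the map because J1074 is naturally tolerant. The short rods and overgrown donor control both fit.

Transfer happened before the overlay, so a rescue is worth trying.

1. Gently rinse off the creamy growth with sterile water today, collecting the rinse as biological waste.
2. Overlay each plate with 1 mL of water containing 0.5 mg nalidixic acid and 1 mg apramycin, let it dry and return it to 30°C.
3. Watch for small, tough or chalky colonies over three to five days. Streak them on soy mannitol agar with 25 µg/mL nalidixic acid and 50 µg/mL apramycin. If none are visible, replica plate onto that medium.
4. Restreak twice, check on LB at 37°C for surviving E. coli, then confirm by PCR. Leftover donor will give a false positive with plasmid primers.

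Start a fresh donor culture tonight as well, since repeating may be quicker than cleaning these up. Make the nalidixic acid stock at 25 mg/mL in 0.15 M NaOH, as the free acid barely dissolves in water. With both antibiotics, your donor-only plate should show no further growth.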